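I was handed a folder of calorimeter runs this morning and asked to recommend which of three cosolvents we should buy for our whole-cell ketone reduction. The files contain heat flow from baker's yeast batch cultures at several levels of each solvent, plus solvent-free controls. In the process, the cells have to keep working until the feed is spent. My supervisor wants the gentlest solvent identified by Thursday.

Ranking by early growth could reward a solvent that disrupts a later phase or shifts rate and affinity in offsetting directions. I'll plot heat flow P against cumulative heat H and fit every phase with P = r0·H·(H0 − H)/(H0 − H + Hf), where H0 marks nutrient exhaustion. Then I'll compare maximal rate r0 and half-saturation constant Hf through x = Hf,control/(Hf,control + Hf,solvent) and y = x·r0,solvent/r0,control. I want the solvent whose worst phase stays nearest (0.5, 0.5) at working strength. Evidence for this approach is thin, so I'll verify my choice in an actual reduction.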